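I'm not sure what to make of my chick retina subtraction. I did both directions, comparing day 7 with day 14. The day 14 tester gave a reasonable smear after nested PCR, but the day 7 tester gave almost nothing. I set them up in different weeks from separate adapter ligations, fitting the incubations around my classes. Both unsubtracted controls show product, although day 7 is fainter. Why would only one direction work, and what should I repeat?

Most likely the day 7 adapter ligation was poor, or less cDNA went into it. The unsubtracted control never goes through hybridization, so its being fainter points to an earlier step. A modest shortfall there can become a near blank after subtraction removes most of the template. I would work through the possibilities in this order.

1. Test both day 7 ligations, with the day 14 ones alongside. Compare PCR using a chick GAPDH primer plus the adapter primer against two internal GAPDH primers, avoiding RsaI sites within the amplicons. The junction band should be at least a quarter as strong as the internal band. If either adapter fails, clean up the cDNA and redo both ligations overnight at 16 °C with fresh ligase and buffer.
2. If the internal band is weak too, remeasure both digested cDNAs by fluorometry and compare them on a gel. Expect similar smears of roughly 0.1 to 2 kb. Correct the input if day 7 is dilute, or remake it if degraded.
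3. If those pass, suspect that week's hybridization. An hour or two either way matters little, but evaporation or cooling while you combine the tubes can spoil it. Check too whether the first step ran for most of a day or longer. That can leave too few single strands to form amplifiable hybrids in the second step, unless you add extra PEG to speed annealing. Aim for 8 hours at 68 °C under oil, then overnight with fresh driver. Starting before morning classes and combining that evening works well, since 6 to 12 hours is acceptable for the first step.

While checking the ligations, reamplify both stored hybridizations with one master mix, including the 75 °C fill-in, at 27 and 30 primary cycles. If day 7 gives a good smear with GAPDH depleted, you may have nothing else to repeat.

Biology can make the directions unequal, since day 14 retina expresses many differentiation genes, but day 7 should still yield proliferation and progenitor transcripts. If you do repeat, run both directions together so day 14 serves as your positive control. Keep your existing day 14 product either way.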